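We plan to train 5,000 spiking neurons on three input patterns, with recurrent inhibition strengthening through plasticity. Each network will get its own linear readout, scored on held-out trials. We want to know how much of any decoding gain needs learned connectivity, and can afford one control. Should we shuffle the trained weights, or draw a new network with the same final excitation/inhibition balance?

The usual worry is that a readout fitted to one network handicaps another, but you are fitting each separately. I would look instead at whether your control removes only one thing.

When two functions rest on the same parts, disrupting one often disrupts both, and the intended one gets all the credit. Bacterial geneticists meet this when they mutate a small RNA to break one contact with a messenger. If those bases also make a second necessary contact, repairing only the first restores nothing.

Your weights hold any learned pattern, and they also fit inhibition to each neuron's drive. Shuffling can leave strongly driven cells under-inhibited, probably destabilising activity. You would count that damage as the value of learned wiring.

Take the new network, because a collapse after shuffling would not show that the gain required learned connectivity. Measure the balance, g, as mean inhibitory over mean excitatory charge per spike. Draw weights from the initial distribution, multiply the inhibitory ones by g_trained/g_initial, keep the inputs and disable plasticity. Confirm that rates, irregularity and correlations resemble the trained network's. Then calculate (trained − matched)/(trained − initial) from the accuracies, which gives the share that balance leaves unexplained. The evidence comes from one model, but that share can be almost nothing.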